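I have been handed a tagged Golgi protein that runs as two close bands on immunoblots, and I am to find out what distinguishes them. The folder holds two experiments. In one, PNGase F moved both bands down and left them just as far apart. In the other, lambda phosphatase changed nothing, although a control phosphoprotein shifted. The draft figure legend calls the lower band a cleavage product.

First I need to put phosphatase on the deglycosylated protein. A doublet can survive each enzyme separately yet collapse with both, perhaps because glycans hide the shift or the phosphate is shielded. The control only proves that the enzyme worked.

I will denature the lysate, counter the SDS with nonionic detergent, digest with PNGase F, and incubate matched halves with and without phosphatase. If adjacent lanes show two bands becoming one with their combined signal, phosphorylation probably explains the gap. Until then, the legend should say that the cause is unresolved.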